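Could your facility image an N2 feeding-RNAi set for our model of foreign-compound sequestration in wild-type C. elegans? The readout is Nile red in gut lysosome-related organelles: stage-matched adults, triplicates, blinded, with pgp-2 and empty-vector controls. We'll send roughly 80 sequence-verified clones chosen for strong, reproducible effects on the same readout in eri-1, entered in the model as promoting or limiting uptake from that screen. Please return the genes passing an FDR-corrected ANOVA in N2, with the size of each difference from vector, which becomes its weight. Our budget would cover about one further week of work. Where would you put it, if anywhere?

The clones are sequence-verified, the adults stage-matched and the scoring blinded, so mistaken identity, age and observer bias give me little reason to spend the week. The pgp-2 control will show whether feeding RNAi and the stain are working. Nile red would be a doubtful measure of fat, but here its accumulation in lysosome-related organelles is exactly the subject.

What catches my attention is that each model entry is assembled from two strains. Its direction comes from eri-1, while its significance and weight come from N2. That assumes eri-1 is simply N2 with stronger knockdown. If so, some effects will shrink or vanish in N2, which the new measurements handle, provided a failure to pass is not read as proof that the gene is irrelevant.

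However, eri-1 also disrupts endogenous small-RNA regulation, so the knockdowns act on a different physiological background. Partial and severe depletion can also have different consequences for granule number, acidification or feeding. A clone that dims the granules in one strain could brighten them in the other. Reproducibility within eri-1 makes chance an unlikely source of the original direction, but says nothing about whether that direction transfers.

Would the requested analysis notice a reversal? An ANOVA responds to differences either way, and the size of a difference carries no sign. A reversed gene could therefore pass, look confirmed, and receive a large weight pushing the model the wrong way. I would expect most directions to agree, but there is no need to rely on that, because the N2 images will already contain the answer. Repeating the eri-1 screen or explaining each disagreement would add little to a model of wild type.

I would image the set as planned and return signed differences from vector, with confidence intervals, for the genes passing FDR correction. Take both direction and weight from N2, so that reduced staining on knockdown marks a gene as promoting accumulation and increased staining marks it as limiting, replacing the eri-1 label wherever they disagree. The extra week can stay unspent.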